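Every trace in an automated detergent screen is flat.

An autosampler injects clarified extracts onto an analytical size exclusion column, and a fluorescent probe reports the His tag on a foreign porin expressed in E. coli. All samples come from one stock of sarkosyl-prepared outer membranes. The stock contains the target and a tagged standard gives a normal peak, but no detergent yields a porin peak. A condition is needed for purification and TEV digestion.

Such traces arise when the porin sediments before injection. The shared sarkosyl treatment can cause this, making useful detergents appear ineffective even if it is harmless in the porin's native host. Before concluding that the protein is misfolded, rerun the panel on untreated total membranes beside the old stock, including 1% SB3-14 and 5% Elugent. Blot soluble and insoluble fractions at matched loads. Evidence beyond one porin is lacking, so switch only if recovery improves. Confirm each hit with a digest, because SB3-14 can abolish TEV activity.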